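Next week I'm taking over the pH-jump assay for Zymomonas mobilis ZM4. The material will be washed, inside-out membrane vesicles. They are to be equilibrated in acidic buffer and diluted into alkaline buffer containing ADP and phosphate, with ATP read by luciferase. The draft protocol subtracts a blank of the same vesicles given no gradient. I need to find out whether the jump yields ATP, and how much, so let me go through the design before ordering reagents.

A pH shift in this organism makes me think of the trouble with starved whole cells. There, the F1 deletion shows no ATP rise after acid but also only a weak fold rise after glucose, while the FO deletion responds to both. With cells, I'd give every strain a parallel glucose pulse and subtract neither mutant.

But these are washed vesicles. The point of glucose is to ask whether a cell can still make ATP through glycolysis, and vesicles have no glycolysis. Adding it would test nothing. My blank is also the very same preparation as my sample, so I'm assuming nothing about a mutant's metabolism. The ordinary subtraction fits.

Here is the order of work.

1. Measure membrane protein and take equal aliquots from one batch.
2. Equilibrate the test aliquots in the acidic buffer. Hold the blank aliquots at the final, alkaline pH for the same time.
3. Dilute both into reaction buffer with identical ADP and phosphate, making sure their final pH and composition match. Only the test vesicles will then be more acidic inside than outside.
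4. Quench the paired tubes at the same times.
5. Read ATP against standards made up in the same quenched mixture, since luciferase is sensitive to pH and buffer composition.
6. Calculate the yield as ATP in the jump tube minus ATP in the no-gradient tube, divided by the milligrams of protein per tube.
7. Repeat with independent vesicle batches.

The blank accounts for ATP contaminating the ADP and for any formed regardless of the gradient, which is just what I want removed. A reproducible excess over it will be gradient-dependent ATP formation. I'll order the reagents and run the protocol as drafted.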